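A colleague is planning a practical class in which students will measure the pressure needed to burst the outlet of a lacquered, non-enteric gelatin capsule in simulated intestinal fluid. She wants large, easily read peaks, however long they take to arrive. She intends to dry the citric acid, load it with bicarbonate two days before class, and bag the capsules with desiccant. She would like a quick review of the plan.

Drying the acid works against her. It slows pressurization in capsules of this type, and she should expect peaks less than half as high. The outlet probably weakens from being wet longer, although prolonged strain could be responsible. Desiccant also makes gelatin brittle.

Keeping the air dry is enough to preserve pressure for up to three days, and the later bursts won't matter to her class. She should use undried monohydrate, assemble and seal in foil at 15–19% relative humidity, and store the pouches at room temperature with no desiccant.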